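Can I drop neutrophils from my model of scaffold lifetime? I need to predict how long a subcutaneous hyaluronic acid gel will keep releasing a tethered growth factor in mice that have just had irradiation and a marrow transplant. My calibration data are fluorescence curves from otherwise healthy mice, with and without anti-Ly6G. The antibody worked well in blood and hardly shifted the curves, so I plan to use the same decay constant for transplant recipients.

Most people would reuse that constant, but it could predict release weeks too early. Antibody leaves some neutrophils, and the gel keeps recruiting them. Even a tenth of the normal local population may supply enough oxidant for almost normal breakdown. Irradiation interrupts their production, so the gel can sit intact until they recover. Your curves leave their role unresolved.

Here is what I would do before fixing a release schedule.

First, divide each curve by its early baseline, and extract both the time to half signal and any flat opening stretch.

Second, count cells in explants soon after implantation and near the control half-life. Include intracellular Ly6G, because bound antibody can hide the surface marker. The depleted count divided by the control count is your residual fraction. Never round it to zero.

Third, and most important for deciding what belongs in the model, disable the chemistry. Put gels in gp91phox-deficient mice and controls of the same sex and background. If gels persist without the phagocyte oxidative burst, your model needs a term for functional phagocytes.

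Fourth, image actual transplant recipients, and collect gels during the plateau and as the signal starts dropping. See whether neutrophils arrive at that turn.

Fifth, run oxidized alginate in irradiated and healthy mice. It breaks down by hydrolysis, so it should behave alike in both.

If these checks agree, fit F(t) = 1 until a lag L, and F(t) = exp[−k(t − L)] afterward, provided that shape suits your data. Half-life is then L + ln(2)/k. Allow for a lag of roughly three weeks when planning, but estimate it yourself and measure factor release too, because the evidence covers few animals, one material and one site.

That outcome would support a key role for functional neutrophils. Both interventions affect other lineages, so a neutrophil-specific claim needs restricted deletion or rescue with normal neutrophils.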